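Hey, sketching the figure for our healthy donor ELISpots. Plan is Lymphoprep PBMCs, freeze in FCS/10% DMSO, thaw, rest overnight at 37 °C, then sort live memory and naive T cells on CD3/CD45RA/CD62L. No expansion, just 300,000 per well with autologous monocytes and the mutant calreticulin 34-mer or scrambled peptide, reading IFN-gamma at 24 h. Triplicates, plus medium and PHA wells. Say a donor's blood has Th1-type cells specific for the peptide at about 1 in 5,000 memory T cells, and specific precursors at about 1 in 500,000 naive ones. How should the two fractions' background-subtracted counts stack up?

A specific memory cell first experiences DMSO exposure, freezing and the osmotic stress of thawing. It may emerge sluggish and shed CD62L, which could misplace cells in an immediate sort. The overnight rest, however, allows substantial recovery of both responsiveness and CD62L, and the live gate removes cells that have died. Both fractions share this history. Erasing the expected difference would require losing roughly nine-tenths of the memory response, whereas a modest loss is much more likely.

Once in the well, the cell waits for monocytes to take up, process and present the 34-mer. That delay could reduce the count, but it takes a few hours, and a Th1 memory cell secretes IFN-gamma within hours of recognition, so 24 hours is sufficient. A naive cell may recognise the same peptide, but needs days of priming and differentiation before making appreciable IFN-gamma.

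The memory well contains about 300,000 divided by 5,000, or 60 specific cells. The naive well contains 300,000 divided by 500,000, or 0.6, so over half of naive wells contain none, and the occasional precursor is unlikely to make a spot.

The figure should therefore show the memory fraction at a few tens of background-subtracted spots per well, with about 60 as the ideal yield, and the naive fraction at essentially zero, scattering slightly either side. The hundredfold difference in frequency will not be measurable as a ratio, because the naive signal is below detection.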